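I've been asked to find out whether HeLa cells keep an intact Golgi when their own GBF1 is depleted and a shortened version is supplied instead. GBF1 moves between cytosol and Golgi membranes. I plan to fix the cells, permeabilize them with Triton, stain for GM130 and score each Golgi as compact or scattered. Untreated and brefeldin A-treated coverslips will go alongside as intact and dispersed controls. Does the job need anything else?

A GBF1 truncation on a fixed coverslip makes me pause. Such a protein can lose most of its Golgi targeting and still look normal after staining, and processing can also erase targeting that was real. Labs differ in what they see. If I were asking how much of the truncation reaches the Golgi, I would measure its share of whole-cell fluorescence live and check any fixed images against that.

But what am I actually scoring? It is the shape of the organelle, read from GM130, a structural marker that stains well after fixation. Processing could alter the apparent distribution of GBF1 without changing my answer, because that distribution never enters the score. The two controls will show me what intact and dispersed look like under this very protocol.

I should process all the coverslips together, keep the imaging settings constant and use one scoring rule. My conclusion will be about Golgi integrity and will make no claim about targeting efficiency. Fixed staining suits this question, so I'll go ahead as planned.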